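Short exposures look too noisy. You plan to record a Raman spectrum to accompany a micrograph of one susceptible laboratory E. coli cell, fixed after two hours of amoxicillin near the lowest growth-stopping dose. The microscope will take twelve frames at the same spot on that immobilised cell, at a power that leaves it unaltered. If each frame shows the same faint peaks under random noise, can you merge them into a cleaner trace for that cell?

Yes, average the frames. Short exposures collect few photons, and combining repeats preserves their shared peaks while reducing the random fluctuations.

Averaging does cause a problem when it runs across different cells from this sort of culture. In susceptible laboratory E. coli, two hours of amoxicillin sends some cells' spectra one way and others the opposite way, while leaving some unchanged. A culture mean consequently understates the response, and anyone judging susceptibility should plot the cells separately first. Your twelve frames all come from one spot on one fixed cell, so there are no differently responding individuals to offset each other.

Remove any cosmic-ray spikes, add the twelve intensities at each wavenumber, and divide by twelve. For independent noise, this improves the signal-to-noise ratio by the square root of twelve, or about three and a half times. Subtract the glass and fluorescence background, then normalise over 650–1750 cm⁻¹. Place the resulting trace beside the micrograph and caption it as the spectrum of that cell.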